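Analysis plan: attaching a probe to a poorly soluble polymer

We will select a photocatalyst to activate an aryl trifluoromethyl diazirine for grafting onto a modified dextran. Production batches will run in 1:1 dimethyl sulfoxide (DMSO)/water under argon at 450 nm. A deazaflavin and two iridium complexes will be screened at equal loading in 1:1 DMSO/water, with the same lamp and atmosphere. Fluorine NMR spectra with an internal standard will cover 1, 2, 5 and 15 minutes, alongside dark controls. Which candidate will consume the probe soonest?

**Outcome.** For each spectrum, we will divide the diazirine integral by the standard's integral to obtain R. Percentage conversion will be 100 × (1 − R for the illuminated sample / R for its dark control).

**Applicability.** A screen in half DMSO can mislead when the catalyst is destined for aqueous buffer. One deazaflavin consumes such a diazirine within about 5 minutes in phosphate-buffered saline, whereas three times as long leaves a small remainder in 1:1 DMSO/water. Our production batches, however, will use the screening solvent itself. Any activity that a candidate loses to this solvent, by whatever mechanism, will also be lost in production and belongs in its score. We will therefore include no buffer series and apply no correction.

**Ranking.** Candidates will be ordered by the earliest exposure at which conversion is complete. Ties will be broken at earlier points, since finished reactions conceal differences. Candidates that never finish will follow, ordered by conversion at 15 minutes.

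**Decision.** The catalyst ranked first in 1:1 DMSO/water will advance to dextran grafting.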